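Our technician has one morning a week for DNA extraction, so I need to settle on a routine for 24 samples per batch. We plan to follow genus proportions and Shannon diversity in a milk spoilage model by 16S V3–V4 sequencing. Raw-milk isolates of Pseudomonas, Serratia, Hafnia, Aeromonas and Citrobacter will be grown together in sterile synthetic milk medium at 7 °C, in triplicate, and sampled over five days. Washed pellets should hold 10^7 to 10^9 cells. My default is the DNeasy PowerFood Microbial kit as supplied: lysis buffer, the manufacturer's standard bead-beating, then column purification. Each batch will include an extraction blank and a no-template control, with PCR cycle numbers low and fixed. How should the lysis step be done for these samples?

Lysis would distort your proportions if some genera broke open much more readily than others, so let's start with who is in the tube. Pseudomonas, Serratia, Hafnia, Aeromonas and Citrobacter are all Gram-negative, with thin walls and no spores, and the medium is sterile, so there's no tough Gram-positive background. Detergent plus beads should open all five well. Growth in the cold might encourage some slime, but that offers little protection against beating, so I can't see what an enzyme step would buy you.

The beads also shear the DNA they release, though. Would that matter? Standard beating generally leaves fragments several kilobases long, and V3–V4 is only about 460 bases, so most templates should survive, and similarly across these genera.

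Then there's whatever comes down with the pellet. Milk protein and calcium can interfere with extraction and PCR, and the carryover could change as the medium spoils. But you're washing the pellets, and the kit has an inhibitor removal step designed for food. Could the column overload? At roughly 5 femtograms per genome, 10^9 cells give about 5 micrograms, perhaps double that in dividing cells. That's reasonable for a silica column, and saturation would cost yield without obviously favouring a genus.

The reagents can bring DNA of their own, too, and Pseudomonas is a familiar contaminant, which is awkward when it's one of your five. Still, your smallest pellet holds 10^7 cells, so even a thousand stray genomes would be 0.01 per cent. That would barely move Shannon diversity, and your blanks would reveal anything gross. Differences in 16S copy number will make read shares differ from cell shares, but no lysis method fixes that, and you can still follow changes over time.

As for the morning, 24 samples fill a standard microcentrifuge rotor and should take around two to three hours. So I'd keep your default: use the PowerFood kit as supplied, with its lysis buffer and standard bead-beating for every batch.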